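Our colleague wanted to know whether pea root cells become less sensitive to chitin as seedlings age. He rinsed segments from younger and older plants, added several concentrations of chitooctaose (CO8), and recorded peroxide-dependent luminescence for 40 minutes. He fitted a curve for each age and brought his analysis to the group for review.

Repeat both ages with 1 mM acetazolamide, applied 30 minutes ahead and maintained throughout CO8 exposure, beside solvent-only controls. The present curves may confuse perception with digestion, since rinsing cannot stop roots from releasing fresh chitinase. In Medicago, around half the CO8 can vanish within 10 minutes, and this inhibitor slows the decline and boosts the oxidative burst. Pea may behave differently, so measure CO8 in timed bath samples by mass spectrometry. If the ages differ less under protection, unequal breakdown may explain part of the gap.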